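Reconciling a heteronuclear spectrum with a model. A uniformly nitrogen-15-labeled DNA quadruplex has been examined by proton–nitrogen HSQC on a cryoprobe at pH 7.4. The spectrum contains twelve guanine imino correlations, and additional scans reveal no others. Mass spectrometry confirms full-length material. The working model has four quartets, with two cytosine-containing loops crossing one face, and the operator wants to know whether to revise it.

**Possible cause.** The loops may form C•C pairs against the end quartet. Pairing raises cytosine's pKa, and interconversion of charged and neutral pairs over microseconds to milliseconds can flatten all four neighboring imino resonances. An HSQC needs those same protons, so it too can show three quartets where four exist. A colder sample may still not reach slow exchange.

**Action.** Keep the existing fold by avoiding any reannealing. Collect an HSQC and a nitrogen-decoupled proton spectrum at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. Look hardest for recovered signal below pH 6.

Use the fullest one-dimensional spectrum for counting, since HSQC volumes depend on transfer efficiency. Divide the conformer's Hoogsteen imino area by four times its average resolved single-proton area, then verify the quartets with cyclic H1–H8 NOEs.

**Caution.** This explanation has little direct evidence behind it, so test it by checking that recovery reverses with pH and that aromatic conformer ratios hold steady. If a different spectrum emerges, the acidic count may describe another structure.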